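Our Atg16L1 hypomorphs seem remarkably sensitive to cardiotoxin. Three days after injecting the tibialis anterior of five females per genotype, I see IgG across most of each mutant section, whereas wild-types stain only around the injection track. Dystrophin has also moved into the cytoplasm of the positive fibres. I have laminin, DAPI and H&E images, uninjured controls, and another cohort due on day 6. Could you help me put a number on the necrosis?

Score IgG-positive fibres as leaky, outside your necrosis count, whenever they retain normal shape, peripheral nuclei and normal size for their genotype, with no surrounding infiltrate. Fibres can take up IgG and internalise dystrophin yet apparently survive, so these stains could greatly exaggerate mutant death. Working blind, reserve "necrotic" for positive fibres surrounded or invaded by cells, and express each class as a percentage of all fibres. Survival rests on little evidence, so examine that region on day 6. Full-sized fibres with peripheral nuclei support recovery, while small, centrally nucleated ones indicate replacement.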